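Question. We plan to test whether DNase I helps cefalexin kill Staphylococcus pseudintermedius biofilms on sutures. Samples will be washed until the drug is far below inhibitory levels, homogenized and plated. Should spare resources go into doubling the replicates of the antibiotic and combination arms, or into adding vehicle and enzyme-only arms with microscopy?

Model answer. Antibiotic carryover is the usual worry, but the washing deals with it. More troubling is that the treatment could rearrange the things being counted. Units lying together score as one, as when several silica nanoparticles blur into one microscope spot, so separating them raises the tally without adding any.

In S. aureus, DNase I probably does this to aggregates that survive homogenization. We should suspect the same in this relative, where extra colonies per survivor could cancel out extra killing. Replication would only make a biased answer more precise.

Choose the second option, because without it equal or higher counts cannot show that the enzyme is useless. Look for enzyme-only counts above vehicle, and compare clumps in the plated homogenates. If they differ, validate a gentle dispersal step on split samples from all four arms, and recount when particle sizes agree.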